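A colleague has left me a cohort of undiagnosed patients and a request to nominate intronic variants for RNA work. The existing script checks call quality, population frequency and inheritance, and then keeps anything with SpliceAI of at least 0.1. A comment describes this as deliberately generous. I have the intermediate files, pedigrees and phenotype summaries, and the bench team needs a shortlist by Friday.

What could that last filter be throwing away? Branchpoint variants worry me, because real ones can score zero, below any generous setting. I'll reopen the file from just before that step.

I need experimental and predicted branchpoints lying 3–100 nucleotides ahead of acceptors. Against those I'll match substitutions and full deletion spans, keeping hits from the branchpoint through −2 on the transcribed strand. Deleted motifs and altered branchpoint or −2 bases lead the ranking, above all when the intron has just one site.

That still leaves out changes that introduce an acceptor dinucleotide between the branchpoint and the existing acceptor. Those get their own flag, however poor the new site looks.

I'll guarantee both sets places, using pedigrees and phenotypes to settle the numbers, and keep the old script for other splice defects. There will be no final SpliceAI sort.

I don't know how much this will add, but spiking in published examples will show whether my code finds both kinds. The bench team should look for retained introns as well as skipped exons.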